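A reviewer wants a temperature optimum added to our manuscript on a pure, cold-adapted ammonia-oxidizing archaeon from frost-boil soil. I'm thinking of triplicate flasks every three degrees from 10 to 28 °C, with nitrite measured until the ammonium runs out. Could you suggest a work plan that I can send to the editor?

Taking the winner of one round of flasks is customary, but it can put the optimum about 3 °C too high. Such archaea can slow with every transfer at the temperature that first looked best.

After your initial comparison, continue the winning and next warmer cultures at their respective temperatures, transferring 20% v/v at 600–700 μM nitrite. Compare log nitrite slopes between passages, stepping cooler if both keep declining. Ask the editor for time for at least three passages in total, and give the reviewer the fastest temperature with an undiminished rate.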